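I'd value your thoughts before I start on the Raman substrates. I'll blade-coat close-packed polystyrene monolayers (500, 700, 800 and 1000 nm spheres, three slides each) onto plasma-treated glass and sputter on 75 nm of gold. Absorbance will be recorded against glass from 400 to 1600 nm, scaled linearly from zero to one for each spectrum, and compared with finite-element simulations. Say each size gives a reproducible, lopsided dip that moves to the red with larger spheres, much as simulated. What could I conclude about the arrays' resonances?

My first reading would be that these are resonances set by the array's period. A dip in absorbance measured against glass is a transmission maximum, and a corrugated gold film can transmit more strongly where the lattice couples light into plasmonic and sphere-guided modes. Larger spheres mean a longer period and so a longer resonant wavelength. The lopsided shape fits a Fano-type profile, in which a resonance interferes with a broad background.

Could scaling from zero to one manufacture any of that? For each spectrum, you subtract one constant and divide by another positive constant, the same at every wavelength. That can't create a dip, move its minimum, or change its asymmetry or its width at half depth. It would take a wavelength-dependent correction to do that, and you aren't applying one. Scaling does discard absolute depth, so comparisons of strength between sizes belong with the raw spectra, but your argument rests on position and shape. Those also repeat across three slides and follow the simulations.

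So the first reading holds. You could conclude that the arrays support reproducible resonances that tune to the red with sphere diameter, with line shapes consistent with Fano-type interference, and that the model captures their main behaviour. I'd use the simulated field maps to assign the modes, then choose the sphere size whose resonance lies nearest your laser and Stokes wavelengths for the first Raman measurements.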